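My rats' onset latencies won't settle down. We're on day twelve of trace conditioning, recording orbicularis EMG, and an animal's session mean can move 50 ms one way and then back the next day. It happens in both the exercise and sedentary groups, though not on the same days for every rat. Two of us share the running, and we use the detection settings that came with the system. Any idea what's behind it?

My best bet is the automatic onset detection. Default thresholds usually depend on baseline noise or a fixed voltage, so daily changes in EMG quality move the point where a slowly rising response crosses the line.

Take two sessions that disagree from each of a few rats, overlay the rectified averages, and mark about twenty trials per session by hand, blind to day. If your marks hold steady, it's the detector. Try 10 ms smoothing and a threshold about four standard deviations above baseline, sustained for 15 ms, then rescore everything identically. If noise varies much between days, check the connector, tether and ground.

Next, look at which trials enter the mean. A few startles or spontaneous blinks can drag it early, especially when conditioned responses are scarce. Reject trials with active baselines, score roughly the first 80 ms after cue onset separately, and use medians.

If the responses themselves shift, sort the sessions by operator, chamber and time of day. Handling differences could produce this pattern if you swap rats between you, so give each rat a fixed handler, box and slot, balanced across groups.

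Should none of that explain it, trace timing may simply still be variable at day twelve. Pool two or three sessions and report peak latency alongside onset.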